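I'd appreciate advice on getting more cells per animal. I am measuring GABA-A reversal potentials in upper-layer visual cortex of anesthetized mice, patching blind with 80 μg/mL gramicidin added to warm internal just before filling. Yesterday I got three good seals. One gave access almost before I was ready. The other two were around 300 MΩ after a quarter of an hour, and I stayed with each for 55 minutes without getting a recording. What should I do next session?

Give each seal 10 minutes. Your fast cell showed the normal behavior of this preparation, whereas patches remaining over 100 MΩ at that point reportedly do not become usable later. Leaving the other two on time would have freed 90 minutes for new cells.

1. Keep mixing immediately before use. Warm the internal to 37 °C, add 4 mg/mL gramicidin stock in DMSO to reach 80 μg/mL, vortex for 40 seconds and sonicate for 20.
2. From the moment of sealing, measure the transient from a −10 mV step at least once a minute. Series resistance in MΩ equals 10 divided by its peak in nA.
3. Run your protocol when resistance flattens out below 100 MΩ. If it is above that at the deadline, withdraw and use a new pipette.
4. Break in after recording. The reversal potential should move toward 0 mV if the patch had been intact.

Waiting times have not been formally compared, so keep your own resistance curves. If most patches miss the deadline, remake the solution. Extend it only if successes bunch near 10 minutes and a few slower patches prove usable.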